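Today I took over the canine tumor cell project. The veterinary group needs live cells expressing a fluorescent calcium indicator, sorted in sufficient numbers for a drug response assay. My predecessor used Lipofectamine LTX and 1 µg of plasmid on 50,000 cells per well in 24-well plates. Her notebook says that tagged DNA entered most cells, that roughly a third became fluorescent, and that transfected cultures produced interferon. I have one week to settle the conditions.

First I will take the plasmid far down, to a tenth and beyond, without reducing the lipid. That means triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg. I will borrow the volume suited to human PC-3 cells, 2.75 µL of LTX per well, for the whole series.

Why not push more in? These cells already contain DNA that they fail to express, and they are making interferon. Their DNA sensors may be turning on defenses against the transgene. Where that pattern holds, a tenfold cut can raise the positive share by something like half or more.

I have two habits to resist. One is preserving the usual reagent ratio, so I must accept 27.5 µL per µg in the 0.1 µg wells. The other is padding with empty vector. Its effect here is untested, but it is the very material I am trying to remove.

I will read the plates at both 24 and 48 hours for positive fraction, brightness and viable number. The sorter's harvest depends on viable number multiplied by positive fraction, so I will pick the least DNA that keeps this product on its plateau, provided the indicator is bright enough.

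Parallel wells at each dose, plus lipid alone, will go to RT-qPCR for interferon lambda with canine primers. Antiviral genes further downstream would tell me little, since they tend to stay switched on at low doses.

Next I will see whether leaving serum in during transfection gives a small extra lift. Electroporation is my fallback if numbers are still short.

I should promise nothing yet. The dose effect rests on a single human line with one reagent and reporter, and my plate is the check on whether it carries over. If it does, better complexes at the higher lipid ratio could explain it as well as quieter sensors could.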